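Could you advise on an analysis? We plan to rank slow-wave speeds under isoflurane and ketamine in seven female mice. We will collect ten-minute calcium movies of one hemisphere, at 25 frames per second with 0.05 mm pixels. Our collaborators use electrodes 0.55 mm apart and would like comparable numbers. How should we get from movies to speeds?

Be careful whenever groups differ in a side property that your estimate also rewards, because the better-endowed group wins unfairly. In protein phylogenies, merely evolving slowly can make sequences look related, probably because faster lineages are drawn together elsewhere.

Your side property is fine wave structure. If you simply binned to the electrode spacing, isoflurane's more convoluted waves could seem to outrun ketamine's, probably because timing gradients with different directions average toward zero.

Coarse sampling makes such waves both faster and more planar in appearance, so neither identical binning nor high planarity afterwards rules out a reversed ranking. Start at 0.05 mm and work through intermediate spacings to 0.55 mm, detecting waves anew at each. Give your collaborators the matched-spacing values, but trust the ranking only if it holds as the pixels get smaller.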